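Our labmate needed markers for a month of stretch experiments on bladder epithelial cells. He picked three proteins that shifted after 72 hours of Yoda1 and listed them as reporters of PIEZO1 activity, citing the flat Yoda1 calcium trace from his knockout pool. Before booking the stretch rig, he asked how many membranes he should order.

The usual shortcut lets one calcium test validate every marker, overlooking what else Yoda1 might do over days. Late responses commonly disappear without PIEZO1, but some partly survive, and labs disagree. Before ordering, check all three proteins in knockout and scrambled-guide cells against 72-hour vehicle, using at least three independent runs. Keep those with a large control response and a knockout-to-control ratio of log fold changes near zero. Pools may harbour functional cells, so reserve "off-target" for responses persisting in validated null clones. Include knockouts under stretch too, since dependence may differ there.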